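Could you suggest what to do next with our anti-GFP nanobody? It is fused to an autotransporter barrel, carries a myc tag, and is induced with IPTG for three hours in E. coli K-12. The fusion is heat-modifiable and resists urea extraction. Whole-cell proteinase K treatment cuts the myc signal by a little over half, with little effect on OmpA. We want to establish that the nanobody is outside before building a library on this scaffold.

First, measure SurA alongside myc in the same induced cells, with and without protease. Nanobody fusions can disturb the envelope so much that this soluble periplasmic protein is almost halved while OmpA looks fine. Most or all of your drop could thus be internal. Heat modifiability and urea resistance establish a folded, inserted barrel without locating the nanobody.

Use replicate cultures, giving half of each 100 µg/ml proteinase K for 30 minutes at 37 °C and quenching with PMSF. Work out the treated-to-mock ratios, F for myc and S for SurA.

Comparable ratios mean display remains unproven, and the library should wait. An F well under S supports display. You can then approximate it as 1 − F/S, although this assumes equal internal losses and has not been validated. Should S be low, skip the percentage and retry with less IPTG or 60 minutes of digestion on ice.

Finally, stain unpermeabilized cells with anti-myc, including known surface and periplasmic controls, and check for elongated cells by phase contrast. Commit to the scaffold once digestion and staining both support display.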